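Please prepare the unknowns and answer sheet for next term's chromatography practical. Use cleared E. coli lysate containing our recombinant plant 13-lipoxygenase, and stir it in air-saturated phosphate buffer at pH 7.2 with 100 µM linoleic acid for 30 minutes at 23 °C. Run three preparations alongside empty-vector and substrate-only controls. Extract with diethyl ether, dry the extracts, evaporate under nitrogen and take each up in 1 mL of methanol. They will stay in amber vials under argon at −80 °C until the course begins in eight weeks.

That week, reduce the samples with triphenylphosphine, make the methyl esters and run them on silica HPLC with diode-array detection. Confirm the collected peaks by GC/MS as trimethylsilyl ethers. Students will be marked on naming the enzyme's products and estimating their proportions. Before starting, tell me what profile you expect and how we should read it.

I expect one dominant peak, methyl 13-hydroxy-9Z,11E-octadecadienoate, absorbing near 234 nm and representing the enzyme's 13-hydroperoxide. A smaller 9-hydroxy-10E,12Z peak should elute later on silica, with traces of the E,E isomers. My guess is around 90% 13-isomer, although that depends on this enzyme's specificity at pH 7.2. Both silyl derivatives should give a molecular ion at m/z 382, with 311 favored for the 13-isomer and 225 for the 9-isomer.

My main concern is crediting the enzyme with a 9-isomer made by autoxidation. However, that route gives roughly equal 9- and 13-products with appreciable E,E isomers, and it would appear in the controls stored alongside. The empty-vector sample also covers oxidation by the lysate. Rearrangement of the 13-hydroperoxide during storage would escape those controls, but it too would raise the E,E peaks, which the column separates and the diode array recognizes by their maximum near 231 nm. Eight weeks in the dark under argon at −80 °C makes much rearrangement unlikely anyway, so I see no need to reduce early or add chiral analysis.

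Oxygen starvation also seems unlikely, since stirred, air-saturated buffer holds about 260 µM oxygen against 100 µM substrate. Any hydroperoxide reduced by the lysate simply becomes the same alcohol that triphenylphosphine will produce.

I will go ahead as written and base the answer sheet on the three preparations as measured in course week. Proportions will come from areas at 234 nm, read against the controls, with the spread between preparations guiding the marking tolerance. Full marks will go to students who name the 13-hydroperoxide as the main product, count the 9-isomer only where it clearly exceeds background, and treat E,E traces as probably nonenzymatic.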